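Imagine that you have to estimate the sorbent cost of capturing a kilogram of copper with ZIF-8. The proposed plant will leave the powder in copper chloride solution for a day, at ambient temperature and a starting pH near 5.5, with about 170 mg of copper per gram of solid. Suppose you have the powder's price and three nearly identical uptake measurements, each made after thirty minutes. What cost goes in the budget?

Cost per kilogram of copper is the price per kilogram of powder divided by uptake in kilograms per kilogram. So everything rests on that uptake.

You might think thirty minutes gives you a safety margin. Yet this framework can grab copper and then hand some back, and we don't yet know why. If early uptake is a quarter too high, which can happen, your cost comes out a fifth too low. Three matching measurements tell you only that the early value is repeatable.

Don't just adjust the price, because laboratories do not all see the same behavior. Check at the plant's dose and pH. Sample triplicates and a blank several times between ten minutes and two hours, then at one day, filtering promptly and recording pH. Confirm any upturn in copper with a finer filter. Once the concentration is steady, multiply its net decrease by the volume and divide by the original powder mass.

Build your budget on that plateau. If copper is still changing when the plant would filter, use the one-day uptake and label it that way.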